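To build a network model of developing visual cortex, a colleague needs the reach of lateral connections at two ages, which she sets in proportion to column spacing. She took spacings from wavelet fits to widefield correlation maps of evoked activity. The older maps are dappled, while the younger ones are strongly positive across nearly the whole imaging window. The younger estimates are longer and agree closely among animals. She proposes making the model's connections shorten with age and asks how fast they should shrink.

The younger maps stay positive almost to the window's border. Once masked, such a map is a plateau, and its edges can pull a wavelet fit toward long wavelengths. Similar windows would then explain the close agreement. Her shrinkage rate could thus rest on a starting value set by the mask.

Before modeling, she should reexamine the maps under a broad filter, such as 0.05–3.2 mm, since narrow filters can manufacture ripples. Columns should appear as recurring patches, with correlation falling and then recovering over distance. A steady fall suggests widespread activity.

She should next obtain one wavelength per animal by averaging the best local Morlet fits over a seed grid. Suitable settings are k = 7, 24 orientations and 0.005 mm increments spanning the expected spacing.

The essential step is to repeat that exact fit after replacing everything inside each animal's mask with one constant correlation. If her code removes the mean, a smooth, nonperiodic falloff with matched noise is a sensible replacement. For each age, she should test measured against null wavelengths, paired by animal, and report both with a confidence interval for the difference. This effect has been characterized only narrowly, so she needs nulls from her own code.

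She should also crop clearly modular older maps with the younger masks. If the spacing holds, those windows were adequate to show similar columns.

A shrinkage rate is justified only if both ages have recurring patches and separate from their nulls. If the younger group fails, she should report its spacing as unestablished and leave early connection reach as a free parameter.

Failure would not justify a model without early modules, either. They might be masked, share the null's wavelength or appear in spontaneous activity. Two-photon recordings could confirm widespread coactivation if cells 300–400 µm apart are highly correlated along with those under 100 µm apart.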